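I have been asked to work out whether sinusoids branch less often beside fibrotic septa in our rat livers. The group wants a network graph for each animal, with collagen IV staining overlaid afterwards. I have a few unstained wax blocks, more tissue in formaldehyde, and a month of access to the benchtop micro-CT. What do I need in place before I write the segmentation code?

X-ray contrast comes from density differences, and liver differs little from wax, so my graphs could end up tracing noise. Laboratories get mixed results, so I'll first pilot narrow paraffin cores with long scans, drift correction and phase retrieval, checking against their stained sections. If sinusoids aren't traceable, I'll freeze-dry fixed, unstained pieces so that air outlines the channels, scan them dry, then rehydrate and embed for immunostaining. Architecture should largely survive, but lengths may fall by a third. I'll measure shrinkage and check a conventionally processed neighbour before counting branches.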